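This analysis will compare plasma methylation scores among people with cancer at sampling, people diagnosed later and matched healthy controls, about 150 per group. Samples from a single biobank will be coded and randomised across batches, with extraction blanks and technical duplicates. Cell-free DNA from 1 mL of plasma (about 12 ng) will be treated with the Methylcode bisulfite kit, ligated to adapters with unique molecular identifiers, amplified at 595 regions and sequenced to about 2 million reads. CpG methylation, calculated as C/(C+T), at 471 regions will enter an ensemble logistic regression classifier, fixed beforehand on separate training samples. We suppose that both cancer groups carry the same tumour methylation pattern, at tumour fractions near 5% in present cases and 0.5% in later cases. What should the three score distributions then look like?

I'll begin by counting molecules. Twelve nanograms is about 3,600 haploid genomes. If roughly 5–20% survive bisulfite treatment and ligation as usable templates, each region retains about 200–700 molecules. Two million reads over 595 regions gives about 3,400 reads each, so molecules run out before reads do.

At 5% tumour fraction, that leaves roughly 10–35 tumour molecules per region, and at 0.5% only 1–4. Single regions will be noisy in later cases, but 471 together supply about 500–1,700 tumour molecules. With a background methylation of a few percent, pooled sampling error is roughly 0.03–0.06 percentage points, against a shift of up to 0.5. Even if only some regions are informative, sampling should not erase the signal.

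I also wonder about incomplete conversion, since surviving cytosines read as methylated. Failure is typically around 0.5% or less, and its common component is absorbed into the baseline. Variation between samples of perhaps 0.1–0.2 points is trivial beside 5, though noticeable beside 0.5. To create or cancel a group difference, it would have to track diagnosis by several tenths of a point, which is unlikely with one biobank and randomised batches. It should only broaden the distributions, as biological background will, and non-CpG cytosines provide a check.

I therefore expect controls to score lowest, present cases highest and well separated, and later cases in between. Methylation mixes linearly, so on the log-odds scale the later group should move about a tenth as far from controls as the present group, probably overlapping controls substantially. For illustration, if controls centre at −3 and present cases at +7, later cases centre near −2, giving probabilities of about 0.05, above 0.99 and 0.12. The exact spacing depends on the fixed weights, but sharing a tumour pattern should not give the two cancer groups equal underlying scores.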